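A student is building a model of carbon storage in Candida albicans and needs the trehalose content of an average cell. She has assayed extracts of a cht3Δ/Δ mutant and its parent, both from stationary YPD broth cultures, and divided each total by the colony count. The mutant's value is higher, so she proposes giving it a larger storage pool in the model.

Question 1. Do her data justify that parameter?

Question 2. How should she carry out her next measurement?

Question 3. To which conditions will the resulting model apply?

Answer 1. A colony represents one viable particle, however many cells it contains. This mutant remains clustered in YPD broth, even in stationary phase. With m cells per particle, trehalose per cell is overstated about m-fold, so the larger pool is unsupported.

Answer 2. She should use growth conditions that let the cells separate. Both strains go on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours, then on fresh Winge agar for 14 hours, always at 30°C. She then collects them directly, washes them, and resuspends them in PBS without subculturing. Since the evidence for separation is thin, she checks a few hundred particles per strain, calculating m as cell bodies over particles, with broth-grown mutant as a positive control. If the plate-grown strains agree, she counts and extracts those same suspensions.

Answer 3. It will describe 14-hour Winge plate cultures. A model of stationary broth cultures would instead need individual cell bodies counted by microscopy in those cultures.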